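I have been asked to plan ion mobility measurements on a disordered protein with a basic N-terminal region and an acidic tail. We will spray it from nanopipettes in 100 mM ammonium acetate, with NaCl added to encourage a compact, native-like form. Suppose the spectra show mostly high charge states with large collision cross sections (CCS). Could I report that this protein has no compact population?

I couldn't, because the salt might remove the very ions I am looking for. In acetylated α-synuclein, which also has oppositely charged ends, NaCl can almost eliminate compact nanopipette-sprayed ions, and extra ammonium acetate alone can increase CCS. The NaCl shift follows expansion in solution and is not set by sodium adducts. Screening of the attraction between the ends is the likely reason. For my protein this is a risk that I need to check.

My most useful move is to start at 20 mM ammonium acetate without NaCl. I'll compare that with 100 mM, and with 100 mM plus 25 mM NaCl, in triplicate, matching pH, emitters and gentle settings. For each, I'll sum the intensity-weighted CCS distributions over all charge states, then record the compact fraction and absolute precursor intensity, adduct peaks included. Any claim about my chain in solution would also need diffusion NMR or small-angle X-ray scattering.

If compact ions appear at low salt, I'll report that their abundance depends on the buffer, and I'll use 20 mM to study them.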